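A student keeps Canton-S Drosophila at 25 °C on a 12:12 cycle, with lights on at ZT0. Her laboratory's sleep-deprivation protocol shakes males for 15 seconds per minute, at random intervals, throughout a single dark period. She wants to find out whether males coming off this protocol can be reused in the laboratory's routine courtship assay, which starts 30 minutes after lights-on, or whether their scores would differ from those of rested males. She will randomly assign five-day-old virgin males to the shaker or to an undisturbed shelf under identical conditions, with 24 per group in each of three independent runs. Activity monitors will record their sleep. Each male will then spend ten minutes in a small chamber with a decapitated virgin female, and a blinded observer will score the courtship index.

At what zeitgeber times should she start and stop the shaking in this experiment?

On a 12:12 cycle with lights on at ZT0, darkness runs from ZT12 to ZT24, which is the next ZT0. The routine courtship assay begins at ZT0.5. A male shaken throughout the night therefore has half an hour between leaving the shaker and meeting the female, and we need to decide whether that gap is a problem.

Deprived flies tend to catch up on sleep in the morning, so some may nap during those 30 minutes and partly recover. It is tempting to keep shaking until the assay begins. If the student wanted to measure courtship with no opportunity for recovery, that would be reasonable. But she wants to know whether males coming off the existing protocol can be reused, and those males will have the same half hour. Removing it would test a treatment her laboratory does not use, and could exaggerate the effect she cares about.

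Shaking might also alter courtship through fatigue or mechanical stress, independently of lost sleep. Should she add a group shaken during the day? That could help explain a difference, but any difference matters for reuse, whatever its cause. Similarly, males that manage to doze between shakes are part of what the protocol produces, and the activity monitors will show how much sleep was actually lost.

Courtship varies with time of day, age and experience, but both groups are virgins of the same age tested on the same morning schedule. Random assignment, blinded scoring and three independent runs address the other likely biases, while decapitated females reduce variation in female responses. When she reads the results, the confidence interval for the difference will tell her how large a change remains plausible, which is what the decision about reuse depends on.

We can be confident, then, that the ordinary schedule is the right one. She should start shaking at ZT12, stop at lights-on the next morning (ZT24, or ZT0), and begin the courtship assay at ZT0.5 as usual.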